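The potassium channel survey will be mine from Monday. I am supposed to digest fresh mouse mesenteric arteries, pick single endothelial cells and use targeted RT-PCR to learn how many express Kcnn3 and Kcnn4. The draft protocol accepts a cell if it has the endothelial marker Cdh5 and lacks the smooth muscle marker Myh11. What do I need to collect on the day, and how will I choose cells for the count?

I need smooth muscle cells from the same tube. In mouse aorta, freshly isolated endothelium gives a weak Myh11 signal throughout by single-cell RT-PCR. I can't assume mesenteric arteries match it, but if they do, the draft would reject all my cells.

Before deleting anything, I'll graph Myh11 threshold cycles for both cell types, remembering that later cycles mean less RNA. If most endothelial candidates are negative, the draft stands. Any that reach muscle levels get marked ambiguous.

If most are faintly positive and distinctly apart from muscle, I'll try drawing the line halfway between the medians, as long as that lies in the gap. Negative cells and those beyond the line stay. I'll also nudge it by a cycle or two and report any channel results that depend on it.

For identity, I'll add endothelial Gpr116 and Eltd1, plus extra muscle genes that my reference cells really express, since Lgr6 is weaker in some vessels. If the retained cells have the endothelial pair and little of the rest, I'll count their channels. Otherwise I'll set them aside.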